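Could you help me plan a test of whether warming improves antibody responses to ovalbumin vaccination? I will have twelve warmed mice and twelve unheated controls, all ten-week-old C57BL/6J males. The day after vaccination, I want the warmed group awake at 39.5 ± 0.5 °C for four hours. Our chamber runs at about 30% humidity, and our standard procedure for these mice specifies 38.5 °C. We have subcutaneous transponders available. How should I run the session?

Most people would begin with the standard 38.5 °C, and here that is the right choice.

A setting needs rechecking when it is carried over to a different strain. C58/J males, for instance, reach fever range in air about 5 °C cooler and can climb beyond 40 °C under the usual conditions. A change of sex, age, chamber or humidity also justifies a cautious, cooler start. Your animals are all young adult C57BL/6J males at about 30% humidity, which is exactly the case in which 38.5 °C gives a body temperature of about 39.5 °C. You need no preliminary search for a setting.

Here is one workable schedule.

1. Implant the transponders under the skin at least three days before heating. Implant the controls too, so that both groups have the same procedure.
2. Assign mice to groups at random, and agree with your veterinarian the body temperature at which an animal must come out.
3. On the day after vaccination, let the chamber stabilise at 38.5 °C and about 30% humidity. Take a baseline reading from every mouse.
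4. Start the four-hour session, keeping controls at room temperature with matching handling. Give each mouse in both groups a 0.5 ml saline injection at zero, two and four hours.
5. Read temperatures every 20 minutes, looking for 39.5 ± 0.5 °C in the warmed group. Remove any mouse that reaches the agreed limit or shows distress.
6. Bring the chamber down through 32 °C, 28 °C, 23 °C and room temperature, allowing 20 minutes at each stage.
7. Collect antibody samples on the same schedule in both groups, and include the chamber setting, humidity and body temperatures in your methods.

Book the main experiment at 38.5 °C and follow your usual procedure.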